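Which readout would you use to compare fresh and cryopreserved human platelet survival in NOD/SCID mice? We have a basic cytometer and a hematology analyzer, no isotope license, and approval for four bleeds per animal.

I'd use flow cytometry with human-specific anti-CD41 and counting beads. Your analyzer can't reliably separate human from mouse platelets, so use it for the dose, cross-checking by flow because thawed fragments distort counts.

Inject about 100 to 200 million platelets per mouse and bleed at 10 minutes and 2, 5 and 24 hours. Stain 10 µl of anticoagulated blood without washing. Report recovery of the injected dose and area under the curve, since normalizing to the first bleed hides early loss.

Gate on size to exclude microparticles, and avoid identifying cells by CD42b, which is shed after freezing. Without beads, multiply the human fraction by the analyzer's total platelet count. If a pilot shows nothing at 24 hours, move that bleed to 1 hour.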